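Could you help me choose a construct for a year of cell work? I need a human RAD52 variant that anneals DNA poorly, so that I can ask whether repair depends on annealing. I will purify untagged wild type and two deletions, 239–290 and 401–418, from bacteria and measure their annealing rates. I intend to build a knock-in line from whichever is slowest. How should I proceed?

Before committing that year, make sure the slow rate reflects more than the mixture in your tube. Purified RAD52 can hold both open and closed rings behind a single SDS-PAGE band. Both your deletions can increase the closed share, and closed rings can anneal less well and bind single-stranded DNA roughly ten times more weakly.

Begin by running all three proteins on high-resolution cation exchange, with a 0.2–0.6 M NaCl gradient in 25 mM HEPES pH 7.0 plus reductant. Use electron microscopy class averages to identify the peaks. You need your own answer here, because labs disagree and some preparations show no open rings.

Where there are two forms, pause at the first, open peak for five column volumes, finish the gradient, and gel-filter the pools individually. Assay each at matched ring concentrations, counting a nominal ten subunits for open and eleven for closed.

These activity differences apply in vitro, so the behavior in cells will need checking. Take forward only a mutant that remains slower than wild type in the same form, ideally open.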